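How can two samples differ greatly and still give the same number? Immunologists grade T cell cultures by the peptide dose that produces half the maximum response. A few exceptionally sensitive cells react to far smaller doses, but scarcely shift that midpoint, so cultures with and without them look alike. A figure for the whole is governed by its ordinary majority.

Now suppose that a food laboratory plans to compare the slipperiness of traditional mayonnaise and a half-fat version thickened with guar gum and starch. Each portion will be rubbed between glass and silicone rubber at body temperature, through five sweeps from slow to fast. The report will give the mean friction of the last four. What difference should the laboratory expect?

This mean also stands for a mixed population, although its members are moments in a portion's life. The first sweep, on nearly intact mayonnaise, is the unusual minority. The other four, on increasingly worked material, are the majority. Here, though, the minority would be removed altogether.

It happens that full-fat mayonnaise has its clearest advantage in that first sweep, probably because its droplets merge promptly into an oil film. Thickened versions can largely catch up by the second. The laboratory should therefore expect little difference, and might mistakenly credit the thickeners with replacing the oil.

To see what separates the products, it should keep the opening sweep instead of writing it off as the apparatus settling in. It should load several fresh portions, give each identical sweeps with five-minute rests, and average first with first and second with second. Each sweep then gets its own graph, showing both mayonnaises.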